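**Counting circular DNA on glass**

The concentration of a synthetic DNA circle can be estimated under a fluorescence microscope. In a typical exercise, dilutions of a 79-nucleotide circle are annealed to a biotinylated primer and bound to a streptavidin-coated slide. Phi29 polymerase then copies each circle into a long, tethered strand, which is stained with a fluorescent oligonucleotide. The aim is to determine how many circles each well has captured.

Counting requires that one circle give one spot, and ordinary phi29 buffer does not ensure this. Its products spread into faint, ragged objects with multiple peaks, so some disappear into the background while others register several times. Amplify in 15% PEG 4000, made with 15 µl of 50% stock per 50 µl, to obtain approximately one bright, round spot per captured circle. Compaction oligonucleotides are a poor replacement. Because the optimum may differ between surfaces, test new slides at 0, 10, 15 and 20% for spot number, brightness and roundness.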